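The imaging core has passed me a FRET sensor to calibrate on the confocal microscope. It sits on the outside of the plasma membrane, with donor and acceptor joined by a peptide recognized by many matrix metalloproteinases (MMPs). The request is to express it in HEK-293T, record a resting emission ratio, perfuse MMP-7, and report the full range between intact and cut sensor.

Calling the resting ratio "intact" worries me. This sensor will spend two days beside the host's own MMP-2, -11, -15, -16 and -17, three of which are membrane-anchored. Just as a masked protein can be almost wholly activated there, my sensor could be mostly spent before imaging, and I would report too small a range.

I'll calibrate in a line with those five genes knocked out, once I have confirmed the edits and normal expression. Alongside it I'll image a sensor with an equal-length 3C protease linker as the intact reference. The resting ratios should roughly agree, and a blot should show no cleavage fragment before perfusion. Running both sensors in parental cells will tell me whether our stock has the problem. That matters because reports differ among labs, and I am extrapolating from limited evidence on masking.

If the line is delayed, I'll titrate marimastat from transfection, take the lowest nontoxic dose where the baseline plateaus, and wash it out just before perfusion. Inhibition leaves some cutting, so I'll label that range a lower bound.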